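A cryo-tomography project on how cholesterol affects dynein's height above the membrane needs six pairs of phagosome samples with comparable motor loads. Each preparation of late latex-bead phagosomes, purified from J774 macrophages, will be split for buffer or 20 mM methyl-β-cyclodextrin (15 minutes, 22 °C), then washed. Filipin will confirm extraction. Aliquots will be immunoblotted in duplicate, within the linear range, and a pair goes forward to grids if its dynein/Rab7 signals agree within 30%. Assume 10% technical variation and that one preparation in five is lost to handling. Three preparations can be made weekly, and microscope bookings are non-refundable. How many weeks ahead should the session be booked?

On handling losses alone, nine preparations in three weeks give about a 91% chance of six pairs, and twelve in four weeks give over 99%. Technical variation of 10%, with duplicates, should seldom push a truly matched pair beyond 30%. Both calculations, though, assume that extraction leaves the two halves matched.

Consider what happens to the motor in the treated tube. Dynein is held on the phagosome through adaptors and Rab7, which is itself anchored by lipid tails. Cyclodextrin at 20 mM removes cholesterol and can disturb other lipids and the proteins attached to them. Dynein might simply redistribute on the membrane, or it might come off and leave in the wash. Filipin confirms that cholesterol went, but says nothing about what went with it.

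The blot then divides one potentially extractable protein by another. If dynein leaves alone, or Rab7 does, pairs could fail systematically, and extra weeks would only supply more failures. If they leave together, the ratio could pass while the treated phagosomes carry far fewer motors, and you would be measuring the heights of a selected remnant. Splitting one preparation removes differences in maturation, and linear duplicate blots limit measurement error, but neither addresses a loss caused by treatment. I cannot tell from these facts whether such a loss occurs, so the pass rate that sets your date is still unknown.

The latex beads offer a denominator that cyclodextrin cannot extract, and finding out need cost only a week, using preparations you would make anyway.

Hold off booking until the first three preparations have been treated, washed and blotted for dynein and Rab7 with equal bead numbers loaded. If dynein per bead agrees within 30% without a consistent drop, freeze those pairs, keep that criterion and book three further weeks ahead, making four weeks of production. If it falls consistently, leave the microscope unbooked while you find a lower dose or shorter exposure that reduces filipin staining and retains the motors.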